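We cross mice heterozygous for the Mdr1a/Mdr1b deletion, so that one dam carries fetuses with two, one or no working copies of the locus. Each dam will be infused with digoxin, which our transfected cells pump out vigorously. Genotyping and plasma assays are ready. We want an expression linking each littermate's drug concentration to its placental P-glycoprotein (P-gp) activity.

Drug reaching a mouse fetus crosses two syncytial layers. Between them, it passes through either P-gp-guarded membrane (passive permeability Pdiff) or gap junctions (Pgj). Two membranes in series conduct Pdiff/2, so the guarded share is (Pdiff/2)/(Pdiff/2 + Pgj), or 1/(1 + 2Pgj/Pdiff).

For narrow, poorly permeable digoxin, this share appears small, so genotypes look alike. Infuse bulky, lipophilic paclitaxel to steady state instead. Measure binding by equilibrium dialysis, then multiply each fetal-to-maternal plasma ratio by the fetal-to-maternal ratio of unbound fractions. The bypass is inferred, so confirm that null and wild-type littermates separate.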